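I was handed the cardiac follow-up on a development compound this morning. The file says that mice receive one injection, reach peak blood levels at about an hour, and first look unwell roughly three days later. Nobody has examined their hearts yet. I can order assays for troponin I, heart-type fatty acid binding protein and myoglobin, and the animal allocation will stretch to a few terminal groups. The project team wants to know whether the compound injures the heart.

My first instinct is to bleed at the exposure peak and again when the mice are sick. But these assays detect recent leakage from cells. At one hour the injury may not have started, and at three days the leakage may be over even though the heart is still damaged. I could get two normal results with a large rise hidden between them.

So I will first use the pilot observations to establish how long the animals look normal, and put my groups inside that period. About 24 hours is my first choice, moved earlier if signs turn out to begin near then. About 48 hours is my second. A third group goes at 6–8 hours. Only after that would I spend animals on the illness itself, when a normal value would exclude nothing.

Do I really need both days? Yes, because findings differ among labs. Troponin can be back down after 36 hours or still obviously high at 48, and I cannot predict which applies here. The evidence is also too thin to assume that my compound will behave either way. To check, I will ask for a time course at around 2, 6, 12, 24, 36, 48 and 72 hours, subject to humane endpoints. From that I would select the first clear rise and a later point that stays up.

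Every group needs vehicle controls collected at the same hour by the same technique. I will avoid cardiac puncture, since it wounds the tissue I am asking about. I hope the markers agree, but troponin gets priority because the other two could come from skeletal muscle.

Could routine sections cover a timing mistake? I cannot count on that, as they can look normal even with markers raised. Neither they nor a normal day-one echocardiogram should overturn high troponin. I will fix heart pieces in glutaraldehyde for electron microscopy, including from mice euthanized for illness.

If nothing rises, my report will say exactly which hours were negative and claim no more.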